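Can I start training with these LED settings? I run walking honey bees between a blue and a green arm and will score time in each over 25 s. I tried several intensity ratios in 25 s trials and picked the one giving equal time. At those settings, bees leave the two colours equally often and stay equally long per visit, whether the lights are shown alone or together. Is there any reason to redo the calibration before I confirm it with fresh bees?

Rejecting this match would be a mistake, and would cost you bees to correct a bias your measurements give no reason to expect.

Equal time misleads when one light holds animals longer than the other, as UV can with honey bees. Time in an arm is roughly the fraction entering multiplied by the mean stay. To equalise time, you end up dimming the light with longer stays until fewer animals enter it first, and the two biases cancel in the total.

Your bees leave both colours equally often and stay equally long. In pA × dA = pB × dB, the stays, d, cancel, so equal time implies roughly equal entry fractions, p. You also calibrated on the readout and the 25 s window you will use.

Keep the settings and run your confirmation. Compute (tBlue − tGreen)/(tBlue + tGreen) from each bee's times, and require the confidence interval of the mean to lie within a margin around zero chosen beforehand. Then start training, giving controls the same light exposure as trained bees.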